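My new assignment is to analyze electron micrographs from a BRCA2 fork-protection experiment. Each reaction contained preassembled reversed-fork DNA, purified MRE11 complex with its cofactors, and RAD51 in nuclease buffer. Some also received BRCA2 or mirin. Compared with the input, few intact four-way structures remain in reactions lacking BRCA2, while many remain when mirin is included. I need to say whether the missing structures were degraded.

The question I ask of any mirin rescue is whether the drug could have changed how many reversed forks formed. In cells with elevated PRIMPOL repriming it might, because it also suppresses detectable gaps and may send forks toward reversal. There I would want independent fiber measurements and mirin-free counts in cells with intact protection.

These forks, however, were assembled before the reaction began. Every tube received the same starting material, and nothing in the mixture replicates DNA or reprimes. Formation is fixed by the input, so I can read the inhibitor comparison in the normal way.

I will score coded images, calculate the fraction of molecules with an intact regressed arm, and divide it by the input fraction. Then I will compare reactions with and without mirin or BRCA2 across independent repeats. If the pattern holds, I will report MRE11-dependent degradation that BRCA2 limits under these conditions.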